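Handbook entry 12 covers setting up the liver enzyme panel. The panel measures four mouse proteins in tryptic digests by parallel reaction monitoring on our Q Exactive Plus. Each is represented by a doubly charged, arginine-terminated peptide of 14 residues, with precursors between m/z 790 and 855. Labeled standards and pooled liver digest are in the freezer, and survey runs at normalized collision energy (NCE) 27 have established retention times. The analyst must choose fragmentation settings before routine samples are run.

1. Keep NCE 27 as the starting point and test around it, for example from 21 to 33 in steps of 2. A search from the instrument minimum is called for when doubly charged, arginine-terminated peptides are short and lie near m/z 400-460. Those seem to cleave very easily and usually favor a direct collision energy of 10-12, about half the converted default. This panel's peptides have 14 residues, a length at which NCE 27 often performs well already.

2. Inject the same amount of standard at every setting, leaving the other parameters alone. Differences in area can then be attributed to energy.

3. Plot areas for approximately ten of the most intense fragments, both singly and added together. Individual ions can prefer different energies, which the total conceals. If signal is still climbing at either end of the series, extend it in that direction.

4. If you want to try direct collision energy as well, give it its own series, covering 25-28 and a few settings on each side. Direct settings often yield more signal, and the conversion between the two scales is too unreliable to replace a measurement.

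5. Spike the standards into pooled liver digest and inspect each fragment trace. An ion that dominates in solvent may overlap with background in tissue, so select a quantifier that is free of interference.

6. Read the final energy from that quantifier's curve, because its area determines the reported amount. Confirm that the qualifiers remain strong enough to give dependable ion ratios.

7. Run any changed setting and NCE 27 three times each. Guidance by peptide length rests on few examples, so these replicates decide the matter. Little or no gain is unsurprising for peptides this long. If the difference is within injection scatter, retain NCE 27 and release the method.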